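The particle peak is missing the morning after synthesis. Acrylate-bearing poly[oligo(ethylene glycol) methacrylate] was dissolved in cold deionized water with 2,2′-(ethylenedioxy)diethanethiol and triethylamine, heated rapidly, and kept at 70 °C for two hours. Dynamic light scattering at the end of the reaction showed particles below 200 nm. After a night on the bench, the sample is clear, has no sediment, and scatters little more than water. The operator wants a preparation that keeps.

The telling detail is that the reagents were dissolved in water when the chains collapsed. They probably remained largely outside the aggregates, which were never effectively crosslinked and dissolved on cooling. A good diameter at 70 °C does not demonstrate a network.

Change how the ingredients are delivered before adjusting anything else. Make one tetrahydrofuran solution containing about 0.5 mg/mL polymer, dithiol at half the molar amount of acrylate measured by NMR, and catalytic triethylamine. Without delay, drip it into three times its volume of briskly stirred, unsalted water preheated to 70 °C. Leave it at that temperature for two hours in a vented flask inside a fume hood. Do not depend on rescuing collapsed particles with more dithiol.

The fault is fixed when particles swell below the cloud point, still scatter well above background, and contract when warmed. If they disappear again, confirm the acrylate content and screen dithiol and catalyst loadings. Some tuning may be needed, as these conditions derive from just one copolymer and the proposed cause has not been measured directly.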